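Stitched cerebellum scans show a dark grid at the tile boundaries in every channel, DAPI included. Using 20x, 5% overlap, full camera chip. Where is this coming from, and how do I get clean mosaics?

This is almost certainly vignetting. The full chip captures the dimmer edges of the field, and 5% overlap leaves too little to blend.

- Crop to the central 60 to 70% of the chip's width and height, use 10 to 15% overlap, and stitch with linear blending.
- Apply flat-field correction before stitching. For each channel, take the median of about 20 positions on a uniform fluorescent slide or dye film using identical optics, and subtract a dark frame from both references and tiles.
- If the reference looks lopsided or sharply clipped, check the illumination alignment, field diaphragm and camera adapter.

Bleached overlaps are less likely. To check, centre a field on an old seam: bleaching stays with the tissue and calls for less light. Existing scans can often be rescued by running BaSiC in Fiji on the raw tiles and restitching.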